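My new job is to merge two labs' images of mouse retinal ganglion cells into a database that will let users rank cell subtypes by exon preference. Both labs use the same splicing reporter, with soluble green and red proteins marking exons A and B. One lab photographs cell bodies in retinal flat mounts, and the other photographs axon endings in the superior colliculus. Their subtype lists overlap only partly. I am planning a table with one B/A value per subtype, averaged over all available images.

Before averaging, I need to know whether these images measure the same thing. In larval fly motor neurons, reporters for mutually exclusive cacophony exons show a stronger preference for the dominant exon in terminals than in cell bodies, perhaps through local translation of transported reporter transcripts. Our reporter may or may not share that behavior. If it does, a subtype's rank would depend partly on which lab photographed it.

First, I will make compartment a required field, alongside subtype, animal, construct and acquisition settings. No ratio will be displayed without it.

Second, I will ask one lab to image both retina and colliculus in a few animals, following the same identified subtype with matched, unsaturated settings. The existing overlap cannot answer this question, since compartment and microscope change together. I will fix the tolerance beforehand, well below the smallest subtype difference that users need to resolve.

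Third, I will allow pooling only for subtypes whose compartments agree within that tolerance, and only after the two microscopes have been put on a common scale. Otherwise, cell bodies get ranked against cell bodies and terminals against terminals.

Fourth, if users want molar ratios, a color-swapped reporter offers a practical calibration. Within one compartment and at the same settings, I would divide the exon B signal by the exon A signal for each construct, giving R1 and R2. As long as the constructs splice alike, the molar ratio of their products is √(R1 × R2). The pair would also let me see whether a subtype difference survives exchanging the colors. Native isoform proportions would need an independent assay, and I would not present terminal values as evidence of where native isoforms sit.

The first release will therefore have two separate rankings, one for retinal cell bodies and one for collicular terminals.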